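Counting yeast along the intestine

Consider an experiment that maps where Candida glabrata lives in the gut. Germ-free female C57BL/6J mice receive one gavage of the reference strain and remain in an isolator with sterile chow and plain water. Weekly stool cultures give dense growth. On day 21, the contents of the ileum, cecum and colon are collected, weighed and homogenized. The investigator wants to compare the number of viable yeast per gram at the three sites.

The expected burden determines how to plate. When an intact bacterial community is present, this yeast may persist at only about 10³ CFU/g of cecum or disappear within days. Outcomes in such mice vary between laboratories for unknown reasons, and they call for a local pilot with undiluted plating.

These animals are germ-free, so there are no bacterial competitors, and their stool cultures already indicate abundant yeast. Routine serial dilution is appropriate.

Prepare tenfold dilutions of each homogenate, spread 0.1 mL portions, and count plates bearing roughly 30 to 300 colonies. Multiply the count by the dilution factor and homogenate volume, then divide by the product of plated volume and sample mass in grams. For example, 50 mg in 1 mL giving 100 colonies at a thousandfold dilution would contain 2 × 10⁷ CFU/g. Check that neighboring dilutions agree reasonably well.

Compare log CFU/g between sites, treating samples from the same mouse as repeated measurements. The conclusions apply to mice carrying this yeast alone.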